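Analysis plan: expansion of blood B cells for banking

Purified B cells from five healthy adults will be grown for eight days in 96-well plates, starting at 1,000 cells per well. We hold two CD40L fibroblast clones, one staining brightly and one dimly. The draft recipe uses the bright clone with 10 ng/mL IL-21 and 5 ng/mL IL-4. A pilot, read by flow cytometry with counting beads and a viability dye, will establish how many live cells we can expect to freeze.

The default recipe will be changed to IL-21 alone. Although IL-4 is usually added for survival, even 1 ng/mL can reduce viability and yield in these cultures, and high CD40L worsens the loss. Banking requires no IgE switching to justify that cost.

The pilot will cross IL-4 (0 or 5 ng/mL), clone and feeder number (1,000 or 4,000), with randomised triplicate wells for each donor. The zero dose is essential because all positive doses could be similarly harmful.

We will code IL-4 (A) and CD40L expression (B) as −1 or +1. For both live count and viability, we will fit y = b0 + b1·A + b2·B + b12·A·B, adding donor, feeder number and any supported feeder-number interactions. Switching from dim to bright feeders changes the response by 2(b2 + b12·A), so a negative b12 indicates antagonism. Individual wells will be plotted by clone, separately with and without IL-4.

Because the expected ranking rests on limited feeder and donor evidence, we will confirm the winning recipe in new donors before setting banking targets.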